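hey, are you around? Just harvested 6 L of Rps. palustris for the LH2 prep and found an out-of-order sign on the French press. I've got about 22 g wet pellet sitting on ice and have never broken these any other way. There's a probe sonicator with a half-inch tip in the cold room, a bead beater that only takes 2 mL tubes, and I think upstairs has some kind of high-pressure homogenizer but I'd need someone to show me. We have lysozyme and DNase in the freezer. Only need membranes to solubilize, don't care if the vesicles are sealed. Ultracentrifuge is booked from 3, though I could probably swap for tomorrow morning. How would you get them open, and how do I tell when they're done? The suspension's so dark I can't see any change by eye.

Use the sonicator. It works well for LH2 membranes and should take about an hour including setup. The bead beater is too small, and the homogenizer can be your backup.

Resuspend to about 100 mL in cold 20 mM Tris, pH 8, with 1 mM EDTA, getting rid of all lumps. Add lysozyme to 0.5 mg/mL and stir for 20 minutes at room temperature, then add 5 mM MgCl₂, about 20 µg/mL DNase, and PMSF if you have it. Chill and split between two small beakers in ice water. With the tip 1 to 2 cm deep, use 50 to 60% amplitude, 5 seconds on and 10 off, for about 5 minutes of total on time each. Keep it below 10 to 15 °C, and if it foams, stop and set the tip deeper.

To follow breakage, take 50 µL before starting and after every couple of minutes of sonication, dilute into 1 mL, and microfuge for 3 minutes at about 10,000 × g. Whole cells pellet while small membrane fragments stay up, so the supernatant gets more colored as they break. Read it at the LH2 peak near 805 nm, diluting as needed, and stop when another round adds less than about 10%. If most of the color still pellets after 10 minutes of on time, ask upstairs for two or three passes at 15,000 to 20,000 psi.

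Clear the lysate at 10,000 × g for 15 minutes. Keep that pellet, because palustris has stacked membranes and big fragments can come down with the debris. If it's large and dark, resuspend and sonicate it again. Spin the pooled supernatant at about 150,000 × g for 90 minutes at 4 °C.

If you have two hours before 3, keep your booking. Otherwise swap, break the cells today, and leave the cleared lysate on ice in the dark. LH2 will be fine overnight.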